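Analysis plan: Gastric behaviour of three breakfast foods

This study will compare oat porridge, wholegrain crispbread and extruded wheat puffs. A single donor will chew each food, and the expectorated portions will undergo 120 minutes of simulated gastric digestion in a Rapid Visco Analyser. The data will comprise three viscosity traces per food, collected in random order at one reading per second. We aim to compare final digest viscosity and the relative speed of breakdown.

Only runs made with the standard paddle and a baffled cup will be analysed, because a smooth cup can let the bolus rotate unmixed. Three plastic baffles (1 × 1 × 50 mm) will stand vertically on the wall at 120° spacing, reducing minimum clearance to approximately 1 mm.

A quiet trace cannot establish that mixing occurred, so a pilot will confirm visually that no bolus travels on the paddle. It will also check acid resistance of the attachment and freedom from crispbread jams. Geometry and speed will then be fixed. Starting conditions, which are not proven optima, will be 120 rpm, 37 °C, pH 3 with pepsin, and 12.5% solids based on each food's bolus dry matter.

The primary outcome will be final baseline apparent viscosity, interpreted comparatively because the geometry is modified. The secondary outcome will be the time at which spikes cease in unfiltered traces. Spikes probably reflect fragments caught between paddle and baffle and will serve as qualitative evidence of disintegration only.

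Digests will be neutralised with bicarbonate and wet-sieved that day (3 to 0.25 mm) as an independent check.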